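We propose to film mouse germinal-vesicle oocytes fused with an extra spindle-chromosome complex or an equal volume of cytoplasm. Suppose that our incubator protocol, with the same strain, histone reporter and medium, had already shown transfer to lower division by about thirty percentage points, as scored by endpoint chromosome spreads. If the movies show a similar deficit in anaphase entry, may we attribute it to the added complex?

Many reviewers would ask about damage from micromanipulation, but the cytoplasm controls undergo that too. A subtler issue is that the measurement acts on living cells, and a treatment can change how well they withstand it. Extra chromosomes may leave immature oocytes more easily arrested by imaging, creating a gap even when controls are filmed identically.

That explanation requires the gap to shrink or vanish when nobody films the cells. Your incubator protocol already supplies that comparison. It uses the same strain, reporter and medium, scores segregation only at the end, and gives a deficit of the size you anticipate on the microscope. Filming cannot have caused a failure in oocytes that were never filmed.

I support the design as written, with no further groups. Image transfers and controls under the same settings, compare the proportions entering anaphase, and attribute a matching deficit to the added complex.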